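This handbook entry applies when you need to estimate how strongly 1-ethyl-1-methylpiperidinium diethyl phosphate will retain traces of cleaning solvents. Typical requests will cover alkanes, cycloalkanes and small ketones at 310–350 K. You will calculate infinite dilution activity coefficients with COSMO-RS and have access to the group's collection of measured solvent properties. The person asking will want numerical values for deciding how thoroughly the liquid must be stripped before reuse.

1. Plan to run BP-SVP-AM1 and BP-TZVP alongside BP-TZVPD-FINE. In the related pyrrolidinium and morpholinium salts, FINE exaggerates C7–C10 alkane coefficients roughly tenfold, which makes stripping look too easy. Low-cost BP-SVP-AM1 is closest for hydrocarbons there, although low, and FINE is best for small ketones.
2. Retrieve measurements for two or three solutes per family in this liquid or its closest relative. You need your own check because results vary among labs and the ordering is unestablished for this cation.
3. Build solutes and ions separately for each level, since each parametrization expects its own inputs. BP-SVP-AM1 takes AM1 geometries with BP/SVP COSMO single points.
4. Halve coefficients calculated with separate ions, unless the program already reports ion-pair values. Mismatched mole-fraction bases can select the wrong level.
5. Find the root mean square of ln(predicted/measured) by family and level, because this penalizes high and low predictions evenly.
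6. Use each family's most accurate level, or your customary one if they tie. If none meets the request's tolerance, have the coefficients measured.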